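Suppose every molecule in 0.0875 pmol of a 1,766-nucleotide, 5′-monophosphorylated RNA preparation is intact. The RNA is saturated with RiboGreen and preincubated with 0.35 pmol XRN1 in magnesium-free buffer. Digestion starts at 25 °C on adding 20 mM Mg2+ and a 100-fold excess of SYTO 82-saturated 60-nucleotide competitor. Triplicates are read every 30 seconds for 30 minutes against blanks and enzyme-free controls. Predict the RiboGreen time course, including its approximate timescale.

RiboGreen fluorescence should start falling when magnesium is added, decline fairly steadily over a few minutes, and then level off well before the 30 minutes are up. Roughly one to ten minutes is a reasonable estimate for most of the fall.

Without magnesium, XRN1 can bind the 5′ monophosphate but cannot cleave, so preincubation with a fourfold excess of enzyme allows the loaded molecules to start together. Each enzyme then moves processively along its RNA, releasing mononucleotides that give almost no RiboGreen signal. At a rough rate of 3 to 30 nucleotides per second, 1,766 nucleotides take about 600 to 60 seconds. The competitor captures free or dissociated enzyme, making this essentially a single round of digestion.

Might the bound dye hold the enzyme back? To change this prediction, it would have to be a long-lived roadblock. RiboGreen binds noncovalently and reversibly, leaving the backbone chemically unchanged, and XRN1 already works through ordinary RNA secondary structure as it draws in a single strand. The dye should be shed as the enzyme advances, and modest slowing would still give a decline over minutes.

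The curve will round off as individual enzymes finish or dissociate. Its plateau can lie above the blank because any unloaded or unfinished RNA still binds dye. The enzyme-free controls account for the signal change on adding magnesium and competitor, and should then stay comparatively flat while the XRN1 samples fall.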